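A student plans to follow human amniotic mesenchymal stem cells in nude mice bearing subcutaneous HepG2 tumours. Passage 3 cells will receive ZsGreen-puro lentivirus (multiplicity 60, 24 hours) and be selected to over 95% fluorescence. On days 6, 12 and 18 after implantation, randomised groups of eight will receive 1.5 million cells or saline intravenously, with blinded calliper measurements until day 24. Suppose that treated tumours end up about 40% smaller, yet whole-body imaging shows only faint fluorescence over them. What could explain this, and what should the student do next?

ZsGreen reports on living labelled cells, but its blue excitation and green emission pass poorly through tissue and compete with skin autofluorescence. Intravenous mesenchymal stem cells also lodge mainly in lung capillaries, and most disappear within days. Only a small fraction usually reaches a subcutaneous tumour.

Faint fluorescence is therefore expected and is compatible with a real 40% reduction. A few cells could be acting locally, or cells trapped elsewhere could be acting through secreted factors or the macrophages and natural killer cells that nude mice retain.

Could transduction and selection have changed the stem cells? To explain the result, labelling would have to create antitumour activity or largely abolish homing. These cells generally keep their characteristic properties after reporter transduction, and lung trapping and poor light penetration already account for the weak signal. The randomised, blinded comparison supports the conclusion that the injected cells slowed tumour growth.

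The student should next locate the cells. At day 24, weigh the tumours and image them ex vivo alongside lungs, liver and spleen, using saline-treated tissues to set the background. Confirm with anti-ZsGreen staining or qPCR for the transgene, since generic human markers would also detect HepG2. Additional mice sampled one and three days after a dose would reveal transient homing. Ki-67 and cleaved caspase-3 staining would indicate whether tumour cells divide less or die more, and conditioned medium on HepG2 cultures would test for a secreted inhibitor.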